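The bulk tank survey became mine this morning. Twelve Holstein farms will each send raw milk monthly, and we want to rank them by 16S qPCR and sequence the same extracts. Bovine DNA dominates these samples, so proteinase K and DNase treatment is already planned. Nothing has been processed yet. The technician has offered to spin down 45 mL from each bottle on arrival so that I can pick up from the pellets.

I must ask her to add 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE to each portion and mix before spinning. Otherwise I inherit lumps of casein. Treating those briefly with EDTA sounds like the same chemistry, yet after host depletion I should expect a Ct penalty approaching two cycles, leaving a quarter to a third of the signal. That figure is not firmly established, so I will verify it with replicates from one tank. Every farm then gets identical handling, since mixing orders could scramble the ranking.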